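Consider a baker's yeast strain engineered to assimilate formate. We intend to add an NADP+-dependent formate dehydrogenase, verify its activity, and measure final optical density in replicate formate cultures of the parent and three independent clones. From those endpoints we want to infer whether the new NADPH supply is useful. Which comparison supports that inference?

As a simple model, let final density be the smaller of two ceilings: N, set by NADPH supply, and S, set by oxidative stress. Raising N achieves nothing while S is limiting. A tie therefore cannot distinguish a useless enzyme from a masked one. Masking occurs in one evolved Yarrowia lipolytica lineage on formate, where protection uncovers a roughly twofold gain. In baker's yeast it needs testing.

To separate the cases, try raising S. Give each strain either 10 mg/L butylated hydroxytoluene (BHT), from a 10 g/L acetone stock, or equal acetone. Define

R = clone final density / parent final density.

Any improvement by a common factor cancels. Hence a masked benefit requires R(BHT) > 1 and R(BHT) > R(acetone), beyond replicate scatter.

The model doesn't say whether extra NADPH itself shifts oxidative stress, and laboratories' findings diverge. So compare dichlorofluorescin fluorescence per unit density across all groups, and in any later combined strains.

If protection puts the clones' signal clearly below the untreated parent's without lifting R above one, seek another bottleneck. If R exceeds one only under protection, keep the enzyme and overexpress a superoxide dismutase or glutathione reductase.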